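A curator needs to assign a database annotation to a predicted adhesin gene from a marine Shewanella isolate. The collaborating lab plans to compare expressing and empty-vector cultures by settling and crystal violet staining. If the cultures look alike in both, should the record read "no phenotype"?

Neither test examines cells that have been packed together. In a Photobacterium damselae strain, two adhesins each slow pellet dispersal without detectably altering settling or staining, so Shewanella deserves a check.

Centrifuge density-matched cultures, roll the tubes with pellets intact, and follow supernatant OD600 for two hours. The control should disperse gradually. Then resuspend fully and confirm equal totals. If release is reproducibly slower, annotate "increases resistance to dispersal", which makes no claim about cell-to-cell binding. If the curves match and the protein reaches the surface, enter "no effect detected under these conditions".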